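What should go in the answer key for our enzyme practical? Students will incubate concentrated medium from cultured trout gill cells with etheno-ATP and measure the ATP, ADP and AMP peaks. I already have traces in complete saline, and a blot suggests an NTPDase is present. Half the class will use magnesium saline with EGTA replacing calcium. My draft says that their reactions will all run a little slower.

Those peaks come from every enzyme in the medium, with ADP reflecting production minus removal. One enzyme's textbook behavior cannot predict them. In the mixture shed by bladder lamina propria, EGTA with magnesium makes ATP vanish sooner while ADP hydrolysis stalls, enlarging the ADP peak.

Labs disagree on such effects, so pilot yours before writing the key. Cross the two salines with two starting substrates, etheno-ATP and etheno-ADP, at 2 µM each. Wash all enzyme portions alike, include blanks, and quench timed samples at pH 4 on ice. Write a separate answer from each substrate's disappearance curves.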